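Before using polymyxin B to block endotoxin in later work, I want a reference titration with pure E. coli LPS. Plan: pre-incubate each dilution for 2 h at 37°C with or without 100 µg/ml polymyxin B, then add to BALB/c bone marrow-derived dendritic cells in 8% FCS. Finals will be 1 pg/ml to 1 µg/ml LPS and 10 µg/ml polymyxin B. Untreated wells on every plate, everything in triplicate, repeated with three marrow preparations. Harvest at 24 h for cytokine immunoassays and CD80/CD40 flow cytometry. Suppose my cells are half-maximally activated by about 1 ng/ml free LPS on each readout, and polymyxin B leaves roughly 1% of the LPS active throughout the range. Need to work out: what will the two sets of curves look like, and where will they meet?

With 1% of the LPS left active, each polymyxin well behaves like a well given 100-fold less LPS. The half-maximal point therefore moves from about 1 ng/ml to about 100 ng/ml.

Could polymyxin itself kill or mature the cells? They see 10 µg/ml, since the 100 µg/ml step contains no cells. That is a standard blocking concentration, generally tolerated for 24 h in serum, and membrane toxicity usually needs considerably more. It should not appreciably move the baseline or plateau. The lowest polymyxin wells also contain effectively no active LPS, so comparing them with untreated wells already covers this.

Rough responses above baseline, assuming a simple saturating curve with a Hill slope of 1:

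| Total LPS | LPS alone | With polymyxin B |
|---|---|---|
| 1 pg/ml | 0% | 0% |
| 10 pg/ml | 1% | 0% |
| 100 pg/ml | 9% | 0% |
| 1 ng/ml | 50% | 1% |
| 10 ng/ml | 91% | 9% |
| 100 ng/ml | 99% | 50% |
| 1 µg/ml | 100% | 91% |

Steeper curves would bring the top points closer together. Cytokines will rise from near zero, while CD80 and CD40 will rise from their resting expression. For later work, these numbers imply nearly complete blocking up to about 1 ng/ml of this LPS, with breakthrough starting around 10 ng/ml.

**Expect two parallel sigmoids on a log axis for each readout, with the polymyxin curve shifted about 100-fold to the right. They share a baseline up to roughly 10 pg/ml, separate most around 10 ng/ml, and nearly meet again at 1 µg/ml, where the remaining 10 ng/ml of active LPS gives a close to maximal response.**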